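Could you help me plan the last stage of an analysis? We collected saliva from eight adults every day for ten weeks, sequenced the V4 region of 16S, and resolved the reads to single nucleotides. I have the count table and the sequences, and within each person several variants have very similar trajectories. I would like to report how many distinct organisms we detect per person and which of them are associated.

The usual shortcut is to pool variants with a flat, memoryless ratio and separate those with autocorrelated residuals. It fails both ways, because interdependent species can hold a fixed ratio, while copies sharing cells can drift as strains replace one another. Let the trajectories supply candidates and let genomes decide.

First, list pairs that correlate strongly within a person in both counts and proportions. Classify them with the Human Oral Microbiome Database and calculate pairwise identity.

Next comes the decisive work. Search each sequence against whole genomes of both assigned taxa and their near relatives, saving its best full-length alignment in each. Pool a tightly covarying pair when both occur exactly, at distinct loci, in one genome. Retain two organisms when each fits its own taxon and differs from the other far more than copies within those genomes do, typically 1% or less. For close pairs with no shared genome, give totals under both assumptions.

Finally, question any pooled pair whose read ratio conflicts with the copy ratio, or where one member thrives alone. References only show that sharing is possible, so confirm essential calls in participants' isolates.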